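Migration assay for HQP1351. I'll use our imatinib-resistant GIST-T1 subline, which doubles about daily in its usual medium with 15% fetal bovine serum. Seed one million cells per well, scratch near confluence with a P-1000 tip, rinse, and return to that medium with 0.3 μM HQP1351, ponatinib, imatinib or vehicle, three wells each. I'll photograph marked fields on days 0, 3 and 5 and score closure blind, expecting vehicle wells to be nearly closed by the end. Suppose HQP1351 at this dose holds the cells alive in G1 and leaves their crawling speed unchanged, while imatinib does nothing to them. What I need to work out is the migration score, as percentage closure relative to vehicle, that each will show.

Unchanged crawling speed suggests a score of 100%, but I need to compare crawling with growth. A P-1000 tip leaves a gap of roughly 1 mm, so closure in five days means each edge advances only about 4 μm per hour. Meanwhile, cells in 15% serum could double three times by day 3 and five times by day 5. Crowding and spent medium will curb that, but cells at the free edges can keep dividing, and even one or two doublings there would supply much of the missing area.

Could crawling alone close the gap early and hide this difference? If so, vehicle wells would close in a day or two, whereas I expect them to need five. Arrested cells will still move and spread inward, but their sheet will thin without new cells behind it.

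I therefore expect imatinib to score about 100% and HQP1351 well below that, very roughly 30–60% by day 5, despite having no effect on motility. Ponatinib cannot be predicted from these facts, but would also score low if it arrests growth. To measure migration, I would block division in every arm with titrated mitomycin C and read a narrower gap within 24 hours, or track single cells. HQP1351 should then score near 100%.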